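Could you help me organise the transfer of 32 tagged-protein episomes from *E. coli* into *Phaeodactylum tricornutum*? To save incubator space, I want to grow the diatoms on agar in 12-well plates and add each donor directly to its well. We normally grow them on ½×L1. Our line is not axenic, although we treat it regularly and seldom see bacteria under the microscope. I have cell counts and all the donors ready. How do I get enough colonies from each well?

Put 5% LB in the ½×L1 agar before you seed the wells. Growth on this medium roughly doubles diatom numbers and, cell for cell, roughly doubles exconjugants. Your usual agar would lose that advantage, and a bacterial load as low as yours does not justify leaving LB out.

1. Autoclave 10 g agar with 450 mL water. At 50°C, mix in 500 mL sterile L1 and 50 mL LB, then fill the wells.
2. Seed 5 × 10⁶ diatoms per well four days ahead, or 4 × 10⁷ one day ahead. Keep them lit at 18°C, and check for bacterial overgrowth before mating.
3. Concentrate donors a hundredfold from OD600 0.8–1.0. Add 50 µL per well, dry, and incubate in darkness for 90 minutes at 30°C.
4. Recover for two days under growth conditions, then select for 7–10 days on ½×L1 with 20 µg/mL phleomycin, if that suits your marker.

Expect around 200 colonies per well. The twofold estimates come from just one strain, so include some plain-agar wells for comparison, along with a no-donor control.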